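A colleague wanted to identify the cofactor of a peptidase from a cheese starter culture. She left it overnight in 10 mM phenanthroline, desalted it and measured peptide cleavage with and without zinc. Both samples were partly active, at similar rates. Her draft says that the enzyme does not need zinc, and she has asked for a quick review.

Repeat the experiment with 10 mM EDTA alongside phenanthroline and a mock, overnight at 4 °C. After desalting, test each unsupplemented, with 10 µM ZnCl₂, with 10 mM CaCl₂ and with both, judging recovery against the doubly supplemented mock.

Her failed rescue could reflect the chelator. In collagenase T's peptidase domain, zinc plus calcium reverses EDTA treatment, but neither metal nor the pair reverses phenanthroline treatment. Substantial activity also survives overnight chelation there, making rescue only a few-fold. Reports from different labs conflict, so she should check her peptidase before concluding anything.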